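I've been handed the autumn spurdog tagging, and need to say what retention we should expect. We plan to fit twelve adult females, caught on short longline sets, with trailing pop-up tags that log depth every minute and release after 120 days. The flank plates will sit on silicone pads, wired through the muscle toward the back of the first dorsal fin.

Thin wire, soft tissue and a constant pull make me pause, because a fastening loaded that way can creep through flesh. It needs time to travel all the way out, though. In spurdog, wires in this muscle can shed a tag after roughly six or seven months, probably through drag. That is why a year's deployment calls for the front wire to go through the cartilage at the base of the first dorsal spine.

Ours release at four months, and the rearward placement holds for about six. So I expect the tags to stay on until their programmed date, barring capture, death or a fault. I'll wire the plates through muscle as planned.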